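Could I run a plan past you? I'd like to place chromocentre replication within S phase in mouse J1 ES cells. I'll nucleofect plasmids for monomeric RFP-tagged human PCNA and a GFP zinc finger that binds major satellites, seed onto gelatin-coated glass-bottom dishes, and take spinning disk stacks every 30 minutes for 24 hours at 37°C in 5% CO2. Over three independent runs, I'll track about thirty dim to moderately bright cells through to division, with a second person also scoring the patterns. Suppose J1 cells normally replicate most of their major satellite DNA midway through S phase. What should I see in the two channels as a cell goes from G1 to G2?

Let's draw green as our map of the chromocentres and red as wherever replication is happening. Could tagged PCNA itself rearrange the sequence? Human and mouse PCNA are nearly identical, and the clamp is loaded at origins that have already fired, so it has little say in their order. Excess mostly adds diffuse haze. To mislead us, it would have to shift satellite replication by hours relative to everything else, which is unlikely in modest expressers that go on to divide.

Could we miss the event between frames? Chromocentre replication should take roughly a few hours, so we should catch it several times.

So we expect bright green chromocentres throughout interphase, while red changes. In the brief G1, red is diffuse in the nucleus. In early S, we see many fine red foci that largely avoid the green. In mid S, larger red foci gather on and around the chromocentres, which may loosen a little, and overlap peaks. In late S, red mostly leaves them for the nuclear periphery and other remaining sites, ending with a few large foci. In G2, red is diffuse again and the green spots persist. Counting back from division, we should find that overlap flanked by other S-phase patterns on both sides.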